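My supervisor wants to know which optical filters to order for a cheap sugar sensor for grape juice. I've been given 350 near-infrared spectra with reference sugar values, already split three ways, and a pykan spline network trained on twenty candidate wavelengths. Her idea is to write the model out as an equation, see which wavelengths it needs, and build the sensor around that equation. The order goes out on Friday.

Most people would convert once and shop from the terms that appear. But an identical rerun can choose different edge functions, even when the network's score is unchanged, so I could be buying filters for an equation that badly misrepresents the model.

I need trustworthy equations first. I'll run ten seeds and repeat three or more six times, covering the worst and my eventual pick, in existing and fresh sessions. Each time I'll check that the network matches, push the complete calibration set through it after pruning, convert, refit the constants jointly for 200 steps without sparsity, and save the result.

Then I'll score validation fidelity as 1 − Σ(e − n)²/Σ(n − mean(n))², with e predicted by the equation and n by its network. Scores under about 0.5 go down as failures. That line is only a rough guide, so survivors must predict sugar well too.

Only then will I compare wavelengths. Disagreement within a seed points to conversion, while disagreement between seeds may also reflect training. We'll order for one saved equation, selected before testing, and I'll flag any wavelengths that come and go.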